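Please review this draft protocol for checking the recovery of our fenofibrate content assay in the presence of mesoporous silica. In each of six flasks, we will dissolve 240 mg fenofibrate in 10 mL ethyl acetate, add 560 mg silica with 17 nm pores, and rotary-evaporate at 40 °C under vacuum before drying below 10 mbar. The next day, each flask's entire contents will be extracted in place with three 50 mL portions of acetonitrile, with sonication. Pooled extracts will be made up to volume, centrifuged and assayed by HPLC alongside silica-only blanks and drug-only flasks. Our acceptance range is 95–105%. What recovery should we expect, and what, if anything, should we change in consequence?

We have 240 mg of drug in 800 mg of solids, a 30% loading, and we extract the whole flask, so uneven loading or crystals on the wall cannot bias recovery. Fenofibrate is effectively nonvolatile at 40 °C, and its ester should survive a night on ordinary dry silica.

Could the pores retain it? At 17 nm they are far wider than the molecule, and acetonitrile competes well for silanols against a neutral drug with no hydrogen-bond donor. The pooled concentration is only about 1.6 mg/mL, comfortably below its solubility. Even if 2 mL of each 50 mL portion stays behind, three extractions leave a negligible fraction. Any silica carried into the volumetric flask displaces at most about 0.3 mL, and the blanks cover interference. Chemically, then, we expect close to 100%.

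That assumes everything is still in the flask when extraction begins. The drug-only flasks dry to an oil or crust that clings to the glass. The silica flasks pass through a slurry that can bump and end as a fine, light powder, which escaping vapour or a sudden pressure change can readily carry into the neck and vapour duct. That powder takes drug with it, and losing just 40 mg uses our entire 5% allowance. But could that much leave unnoticed? Forty milligrams of light silica is a conspicuous dusting in the neck or trap, and the gradual evacuation and venting we would use for any powder should prevent it. With six separate flasks, an occasional bump would also stand out as a low value. That calls for ordinary care and gives us no reason to expect a bias.

Does it matter what form the drug takes as the solvent leaves? Evaporation at 40 °C under vacuum might leave some as crystals outside the pores and some amorphous within them. That could affect how quickly the powder releases drug into water, but we are measuring total content. Either form dissolves in 150 mL of acetonitrile with sonication, and the HPLC sees the same molecule whichever solid it came from. A different evaporation temperature or a lower loading would gain us nothing here.

We should expect recovery close to 100%, within normal analytical scatter and comfortably inside 95–105%, and we would run the protocol as drafted.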